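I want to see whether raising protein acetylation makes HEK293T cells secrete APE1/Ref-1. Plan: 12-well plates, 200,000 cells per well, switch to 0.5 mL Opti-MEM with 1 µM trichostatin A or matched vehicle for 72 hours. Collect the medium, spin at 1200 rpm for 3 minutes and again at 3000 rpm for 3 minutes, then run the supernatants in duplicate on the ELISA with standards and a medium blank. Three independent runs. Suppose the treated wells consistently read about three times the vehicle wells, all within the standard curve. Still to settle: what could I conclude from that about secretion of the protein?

Consider what your cells go through. Within hours, 1 µM trichostatin A raises acetylation, but it then goes on to disrupt transcription, arrest the cell cycle and promote apoptosis. They spend three days like this in a small volume of reduced-serum medium. By collection, a substantial fraction will probably be dying, and early apoptotic cells will have had time to lose membrane integrity. Your spins remove cells and large debris, but leave the soluble protein they have spilled.

It would take little death to explain your result. APE1 is abundant inside cells, and normally only a small share appears outside. As a rough illustration, if vehicle cells release 1% of their content, lysis of another 2% would triple the reading. This treatment could easily exceed that. Vehicle cells escape the drug's toxicity, so they cannot correct for it, and leakage would reproduce well across runs.

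You could conclude that treatment increases extracellular APE1 about threefold, but not that it increases secretion. Leakage is the likeliest major contributor, and any real secretion would be hidden within it. I would run a time course over roughly 1 to 12 hours, including lower doses, and confirm that acetylation rises. Measure APE1 and LDH in both medium and lysate, expressing each as a percentage of its total, and add a membrane-impermeant dye, since a bulk viability assay can miss a few percent lysis. APE1 release that clearly outpaces LDH release while membranes remain intact would support secretion.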